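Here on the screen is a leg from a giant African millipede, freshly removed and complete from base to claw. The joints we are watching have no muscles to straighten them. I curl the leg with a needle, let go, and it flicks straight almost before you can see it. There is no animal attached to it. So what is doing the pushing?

Probably its own blood. Look at how the coxa narrows at the base. That neck appears to hold hemolymph in, so my needle supplies the pressure by curling the leg. If you answered "elasticity," you assumed that detachment had ended the hydraulics.

To check, snip off the coxa and bend again. With fluid drive, expect the flick to become a crawl lasting seconds. Next, cut out one joint, open at both ends. A hydraulic joint should stay bent, whereas an elastic one, like a stone centipede's, rebounds until you cut its ventral membrane. The evidence is slim, so try both animals yourselves.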